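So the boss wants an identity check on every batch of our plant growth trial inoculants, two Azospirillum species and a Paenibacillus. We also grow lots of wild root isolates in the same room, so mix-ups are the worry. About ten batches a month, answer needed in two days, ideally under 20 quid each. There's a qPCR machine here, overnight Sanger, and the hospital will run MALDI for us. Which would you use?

I'd use the qPCR machine, with a strain-specific assay for each inoculant. Your wild isolates could include the same species, which neither 16S sequencing nor routine MALDI would reliably distinguish from yours. Expect same-day results for roughly £5 to £10 a batch.

Allow a few hundred pounds for setup, including genome sequencing if needed. Choose chromosomal regions absent from close relatives, design 80 to 150 base pair products, and test against the other two inoculants and your most similar wild isolates. SYBR with a melt curve is enough, starting with 0.3 µM primers and 60 degree annealing.

Run each batch against all three assays in duplicate, with master stock DNA and a water blank. Boiled cells diluted tenfold usually work, though sporulated Paenibacillus may need bead beating. Require a Cq close to that of a similarly prepared pure culture, since a late signal could be mere carryover.

A positive won't prove purity, so streak every batch too, and read it at 48 hours. The hospital's MALDI is handy for odd colonies, although its library may miss root organisms.

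Until the assays are ready, use overnight Sanger of rpoB, compared with your master stocks, which will catch most swaps. Starting each batch from a fresh frozen vial stops any mix-up being carried forward.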